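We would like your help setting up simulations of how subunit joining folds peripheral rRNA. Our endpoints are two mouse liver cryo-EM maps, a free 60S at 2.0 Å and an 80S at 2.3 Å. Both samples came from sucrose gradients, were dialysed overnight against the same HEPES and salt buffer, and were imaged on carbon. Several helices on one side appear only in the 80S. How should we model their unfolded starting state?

Your dialysis removed the sucrose, which free subunits may need even though 80S ribosomes apparently do not. One-sided disorder could therefore be damage from an interface, despite the carbon and the 2.0 Å core. Postpone the simulations and remake the 60S, keeping about 12% sucrose while concentrating and 1.2% when plunging. Those levels are provisional, so try somewhat more too. Match particle numbers and filter the original and new maps to 6 Å. If the helices return without the 40S, they do not need joining to fold, and your starting model should include them.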